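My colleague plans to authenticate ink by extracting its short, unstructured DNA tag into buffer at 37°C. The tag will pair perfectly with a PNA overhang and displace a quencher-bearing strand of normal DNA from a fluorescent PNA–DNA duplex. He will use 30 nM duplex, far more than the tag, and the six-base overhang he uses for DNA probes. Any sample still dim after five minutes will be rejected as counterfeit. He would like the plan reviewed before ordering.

This plan could reject genuine ink. Six bases is enough for all-DNA probes at room temperature, but PNA–DNA displacement at 37°C goes on accelerating up to a ten-base toehold, at least in the sequence family where the pattern is known. Even ten bases barely gets the rate constant near 10⁵ M⁻¹s⁻¹. My own view is that the effort of breaking strong PNA–DNA pairs and the warmer conditions share the blame.

Five minutes looks too short even after a redesign. The time to 90% reaction is 2.3 divided by the product of the rate constant and the duplex concentration. At 30 nM, that is about 13 minutes for 10⁵ M⁻¹s⁻¹ and 43 minutes for 3 × 10⁴ M⁻¹s⁻¹.

He should order a ten-base overhang and test tags pairing with six, eight and ten of its bases in ink extract, alongside untagged ink. Each run should last at least an hour and reach a steady signal. I recommend keeping ten unless a shorter pairing is no slower, and replacing the five-minute cutoff with one based on the measured 90% time.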